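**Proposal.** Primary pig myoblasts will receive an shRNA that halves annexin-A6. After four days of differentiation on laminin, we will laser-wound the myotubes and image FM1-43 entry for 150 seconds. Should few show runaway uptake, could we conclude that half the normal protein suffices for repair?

**Review.** This infers a durable result from a brief observation, although what holds at first may fail later. Polymer particles made in hot water can have just the size of crosslinked nanogels, yet dissolve on cooling. Myotubes without runaway uptake might be equally impermanent, and you would wrongly declare the protein sufficient.

Partly depleted human myotubes can give indeterminate traces about half the time, probably because leftover annexin varies. Reports conflict, so test whether pig cells do this.

Please locate every target on a gridded dish and return after an hour. Compare missing cells, as a fraction of all those wounded, with scrambled controls, and verify that unwounded neighbours stay attached. Check fusion too, and if depletion hinders it, deliver the shRNA about eight hours into differentiation.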